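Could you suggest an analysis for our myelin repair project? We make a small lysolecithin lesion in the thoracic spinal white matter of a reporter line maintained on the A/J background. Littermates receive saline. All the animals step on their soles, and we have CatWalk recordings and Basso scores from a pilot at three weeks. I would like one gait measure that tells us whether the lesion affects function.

Most people would start with regularity index and call anything much below 95% impaired. On your background, that could label the saline mice as injured. Normal A/J regularity can be near 50%, and print position is already abnormal, leaving a small lesion little to disrupt.

My first candidate would be girdle support, with four-paw support in reserve, because lasting effects of mild contusion in A/J mice tend to show in how they share weight among their paws.

1. For each crossing, add the time spent solely on both forepaws to that spent solely on both hindpaws. Express this as a percentage of analyzed time, and do the same for four-paw contact.
2. Average a minimum of three nonstop crossings per animal.
3. Test lesioned mice against saline littermates, allowing for change in either direction and accounting for speed.
4. Set aside measures that stay flat despite a Basso deficit.

I am extrapolating from sparse evidence to another lesion and an earlier time point. Confirm separation in your pilot, then fix the outcome before the next cohort.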